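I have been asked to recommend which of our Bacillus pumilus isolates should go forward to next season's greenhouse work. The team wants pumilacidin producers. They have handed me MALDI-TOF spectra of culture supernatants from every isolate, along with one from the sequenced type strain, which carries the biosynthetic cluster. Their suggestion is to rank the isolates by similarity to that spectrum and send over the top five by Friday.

The benchmark is a type strain supported only by its genes, and this one can lack pumilacidin. These are also supernatants, whereas pumilacidins mostly cling to cells. Similarity might just reward shared bacillibactin and push real producers down my list. Before choosing, I need surface extracts from every strain, with a verified producer processed in the same batch. I will shortlist on each isolate's own 14 Da ladder around m/z 1050–1150, checked by fragmentation. Negatives get other media, other harvest times and an identity check before I mark them as undetected.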